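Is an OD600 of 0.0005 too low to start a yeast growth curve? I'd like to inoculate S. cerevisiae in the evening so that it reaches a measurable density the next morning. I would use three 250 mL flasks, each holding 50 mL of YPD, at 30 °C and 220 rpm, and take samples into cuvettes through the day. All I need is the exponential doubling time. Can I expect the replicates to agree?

That starting density is fine, and the doubling times should agree well. Thin inocula are a problem in unshaken 96-well plates, where S. cerevisiae in YPD grows into separate microcolonies on the bottom and replicate OD curves come out different. For those plates, you would start at about 0.01 in 200 µL to obtain a lawn and reproducible traces. Your flasks will be swirling at 220 rpm, so the cells stay suspended throughout growth, and a low inoculum is normal practice.

The standard procedure applies.

1. Grow a starter to log phase and measure its OD600.
2. Calculate the inoculum as the target OD times the flask's culture volume, divided by the starter OD. With a starter at 0.5, you would add 0.0005 × 50 mL ÷ 0.5, which is 50 µL.
3. Inoculate prewarmed YPD, note the time, and start shaking straight away.
4. Plan your first sample for about 11 hours later. Assuming a 90-minute doubling time and little lag, the cultures will reach 0.1 after roughly eleven and a half hours.
5. Sample every 30 to 45 minutes, returning the flasks to the shaker promptly. Mix each sample just before reading it against a YPD blank.
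6. Dilute any sample above your spectrophotometer's linear range in YPD, and multiply its reading by the dilution factor.
7. Plot the natural logarithm of OD against time for each flask and fit the straight portion. The doubling time is 0.693 divided by the slope.
8. Report the mean and spread of the three estimates.

Small differences in the amount inoculated will shift the curves slightly along the time axis without changing their exponential slopes. Set up the flasks at 0.0005 in the evening and begin sampling in the morning.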